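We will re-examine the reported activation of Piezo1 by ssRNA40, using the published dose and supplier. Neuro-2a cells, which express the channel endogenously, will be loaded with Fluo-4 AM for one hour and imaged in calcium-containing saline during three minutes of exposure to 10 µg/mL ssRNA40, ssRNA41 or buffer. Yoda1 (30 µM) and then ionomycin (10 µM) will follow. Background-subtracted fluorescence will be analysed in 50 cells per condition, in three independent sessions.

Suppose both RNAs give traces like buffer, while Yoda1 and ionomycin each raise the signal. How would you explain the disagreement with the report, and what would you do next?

Fluo-4 reports cytosolic calcium, which rises within seconds when enough Piezo1 channels open in calcium-containing saline. Yoda1 tests whether the cells have functional channels, and ionomycin confirms that the dye is loaded and responsive. ssRNA41 serves as a sequence control, while buffer captures any mechanical stimulation from adding liquid.

With both positive controls working, dead cells, failed loading and absent Piezo1 are poor explanations for the flat traces. One might wonder whether the RNA was degraded before it could act, but that is unlikely during three minutes in serum-free saline, provided the stock was intact. The exposure is also ample for direct activation of a surface channel, and 150 cells per condition across three sessions should reveal a robust response.

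I would therefore read this as a real failure to replicate: at 10 µg/mL, ssRNA40 does not detectably activate Piezo1 in these cells. It leaves room for a weak modulatory effect, since 30 µM Yoda1 is a strong stimulus, but gives no support for one.

These data cannot identify why the original result differed. Candidates include fluid shear during addition, a contaminant or carrier in a particular RNA preparation, or a response through another pathway in that laboratory's cells. Using the same supplier and dose narrows the possibilities, although lots and cell stocks can still differ.

Next, I would confirm the RNA's concentration and integrity, then test a fresh lot over a dose range in Piezo1-overexpressing and Piezo1-knockout cells. Patch-clamp recording of mechanically evoked currents, with and without RNA, would address subtler modulation. I would also ask the original authors for their delivery details and an aliquot of their material. If these tests are negative too, the work should be reported as evidence against ssRNA40 being a Piezo1 agonist.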